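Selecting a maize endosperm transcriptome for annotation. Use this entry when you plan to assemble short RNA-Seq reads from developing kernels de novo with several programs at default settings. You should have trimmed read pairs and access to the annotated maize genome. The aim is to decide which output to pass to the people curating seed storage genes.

Score every candidate with both RSEM-EVAL and TransRate.

1. Keep reads and minimum contig length identical, so that rankings are comparable.

2. Never accept one ranking alone, because the score largely determines the winner. In model plants and animals, RSEM-EVAL favors completeness even amid heavy duplication, TransRate favors leanness even amid fragmentation, and their orders are typically almost reversed.

3. Check whether yours conflict, since labs' findings differ and agreement does occur.

4. Measure full-length recovery and redundancy separately to expose the trade-off, and settle any conflict on those.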